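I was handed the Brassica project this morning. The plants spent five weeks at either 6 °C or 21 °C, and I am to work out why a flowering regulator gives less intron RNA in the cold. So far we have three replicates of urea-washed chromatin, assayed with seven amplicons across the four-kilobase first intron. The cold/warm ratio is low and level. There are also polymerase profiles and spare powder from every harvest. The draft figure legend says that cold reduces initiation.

I should tile total RNA from that powder and fit it alongside the chromatin before accepting the legend. Slowly degraded lariats left on chromatin would fill in the 3' end, letting faster splicing produce our level ratio.

I'll read the calibrated warm profile first. If total RNA climbs along the intron, degradation lags elongation, and a climbing cold/warm ratio suggests faster splicing. If it drops, a climbing ratio suggests slower splicing.

My model at position x along length L is F[(L − x)/v + 1/ks + fx/kd]. I'll fit changes in initiation F and processing ks, constraining speed v with the polymerase data. The lariat fraction f is 1 in total RNA and one shared unknown in chromatin. Five weeks should allow steady state, but cold might lower the lariat degradation speed kd, so I'll test that and vary the baseline rates.

The evidence for retention is slim. I'll see whether a total-only fit with f = 0 predicts a chromatin decline that we lack, then cross-check with spliced/unspliced ratios and mRNA half-lives.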